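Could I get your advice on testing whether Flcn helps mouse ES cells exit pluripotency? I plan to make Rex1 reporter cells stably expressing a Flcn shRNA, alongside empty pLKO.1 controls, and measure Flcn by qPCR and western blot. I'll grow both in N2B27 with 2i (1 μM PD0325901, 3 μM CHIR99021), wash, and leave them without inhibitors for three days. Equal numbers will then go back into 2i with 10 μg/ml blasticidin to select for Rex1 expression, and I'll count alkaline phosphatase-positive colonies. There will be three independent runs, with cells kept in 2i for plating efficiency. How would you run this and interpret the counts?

Cells that have left the naive state silence Rex1 and cannot regrow in 2i with blasticidin, so each colony marks a cell that hadn't committed by day three. If Flcn promotes exit, knockdown should give more colonies. Could the knockdown cells simply plate better? Your continuous 2i cultures measure that, so dividing by their plating efficiency takes care of it.

I'd confirm knockdown, withdraw inhibitors at matched low density, replate sparsely, and count blind about five days later. Controls should give few colonies. A consistent increase across all three runs would support Flcn helping cells exit, and a second hairpin or shRNA-resistant rescue would tie that firmly to Flcn.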